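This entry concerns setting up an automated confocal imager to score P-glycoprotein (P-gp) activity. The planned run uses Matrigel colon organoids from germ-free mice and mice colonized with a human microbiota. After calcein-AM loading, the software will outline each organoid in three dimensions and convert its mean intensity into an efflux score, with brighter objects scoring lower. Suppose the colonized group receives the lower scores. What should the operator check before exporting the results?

Check what the score assumes. It treats intensity as the inverse of pumping, but colonized colon organoids look brighter even though the colon tissue of colonized mice stains more strongly for P-gp. Better optics do not resolve this.

The signal requires esterase cleavage of calcein-AM, so differences in hydrolysis or dye access can move the score without any change in efflux. The outline also encloses the lumen. Since these cultures are usually apical-in, P-gp pumps into the volume being measured, and higher activity need not lower its intensity.

To test the gap, run both groups with vehicle and with a saturating dose of a selective P-gp inhibitor. Lock the laser power, gain and all other imaging settings. Subtract germ-free from colonized intensity under each treatment. A difference remaining with the pump blocked shows a contribution from something else. Simply seeing both groups brighten does not validate the score.

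For a run containing only whole-organoid intensities, rename the output "calcein brightness," note that it cannot separate hydrolysis from efflux, and export it with the P-gp difference listed as unknown.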